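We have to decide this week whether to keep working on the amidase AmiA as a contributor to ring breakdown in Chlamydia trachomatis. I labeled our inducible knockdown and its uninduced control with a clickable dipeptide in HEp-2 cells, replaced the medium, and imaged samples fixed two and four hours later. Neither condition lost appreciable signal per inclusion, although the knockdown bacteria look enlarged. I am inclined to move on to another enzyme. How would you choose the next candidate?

Keep AmiA for now. Your control shows no loss, so this assay had no room to show slower loss. Both cultures may be rebuilding labeled wall from probe held over from the pulse, and adding plain D-Ala-D-Ala is unlikely to prevent it.

Establish that MP265 at 125 µM abolishes labeling in both conditions. Then label each normally, wash, and compare MP265 with vehicle and competitor chases. Take points at 0, 5, 15, 30, 45 and 60 minutes before going hourly, because blocked controls may be dark long before your first sample.

At one hour, also rinse the drug out of reserved wells and give them 30 or 60 minutes in probe-free medium. Regained signal means that retained label was masking breakdown.

Subtract background, sum each inclusion's fluorescence, and fit the MP265 curves to L(t) = A·exp(−kt) + C. A reproducibly smaller k after knockdown implicates AmiA in label removal during synthesis arrest. Since enlarged bacteria may be fragile, include a counterstain, a viability test and a second inhibitor before deciding.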